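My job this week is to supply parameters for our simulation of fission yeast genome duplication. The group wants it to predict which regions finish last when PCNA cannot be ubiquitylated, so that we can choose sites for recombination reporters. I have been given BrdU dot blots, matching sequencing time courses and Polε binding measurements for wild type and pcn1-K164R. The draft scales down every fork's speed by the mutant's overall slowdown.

I should fit the model to rad18Δ and hold off choosing sites. K164R behaves as a partly defective clamp. Deleting Rad18 hardly slows bulk replication, and neither that nor deleting the SUMO ligase Pli1 detectably reduces bound Polε. The draft would build an allele effect into every prediction.

I will request rad18Δ, pli1Δ and rad18Δ K164R alongside our pair. Published findings are mixed, so this also checks our background. With entry and progression scored separately, I will model only defects that rad18Δ and K164R share and the double mutant does not worsen.

For regional timing, I need G, the dot-blot signal over its final value. Each 300 bp bin's replicated fraction is its enrichment over input, times G, divided by its fully replicated enrichment. I will fit cumulative normal curves against G and compare strains at 0.25, 0.5 and 0.75.

I expect lagging late regions between origins to be our reporter candidates, with early origins as controls. Before cloning, I want to see reduced loaded PCNA and extra single-stranded gaps in rad18Δ too.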